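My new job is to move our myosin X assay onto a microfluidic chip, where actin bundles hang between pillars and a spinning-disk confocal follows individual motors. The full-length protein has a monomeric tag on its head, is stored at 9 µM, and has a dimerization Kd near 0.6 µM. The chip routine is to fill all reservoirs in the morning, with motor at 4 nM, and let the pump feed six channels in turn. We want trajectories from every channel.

The reservoir is what I need to change. About 83% of chains are paired in the stock, against roughly 1% at equilibrium at 4 nM. Hours in a reservoir would let the sample drift toward that lower figure. Just after mixing, though, it should still hold dimers formed in the stock.

It would therefore be a mistake to read 1% as a reason to engineer a dimer. Native myosin X can supply enough runs when loaded promptly, even without cargo and with many molecules autoinhibited. I cannot get a reliable deadline from Kd and a generic on-rate.

I will hang the bundles and focus first. Then I will dilute straight from 9 µM into ATP buffer and inject through the port closest to the channel, mixing anew for all six. Time in tubing counts as time diluted.

Since the lifetime is unknown, I will log runs per micrometre per minute from the moment of mixing, always on unbleached stretches. A morning dilution can test the carryover explanation. If pumping outlasts the useful window, I will try pipetting directly.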